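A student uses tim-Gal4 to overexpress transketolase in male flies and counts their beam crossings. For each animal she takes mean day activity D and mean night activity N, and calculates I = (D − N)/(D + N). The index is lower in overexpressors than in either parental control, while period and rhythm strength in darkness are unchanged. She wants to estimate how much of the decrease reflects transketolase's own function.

The essential step is to subtract the index of flies expressing an unrelated protein under the same driver.

To see why, write the overexpressors' index as B + E + S: baseline, a general expression effect, and a transketolase-specific effect. With tim-Gal4, E can be nonzero despite normal rhythms. Parental controls supply only B, so subtracting them leaves E + S, however many flies are recorded. That difference could be entirely E.

Matched lacZ flies supply approximately B + E, so subtracting them estimates S. Because E may vary between proteins, include luciferase too. Record all genotypes together, and infer specificity only if transketolase differs consistently from both reporters and its parents.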